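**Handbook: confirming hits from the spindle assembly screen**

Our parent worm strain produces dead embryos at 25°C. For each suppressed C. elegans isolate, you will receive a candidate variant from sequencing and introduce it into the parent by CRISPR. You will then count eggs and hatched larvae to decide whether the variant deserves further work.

The usual approach is to score the edit at 25°C and drop it if few eggs hatch, but a true suppressor can barely rescue in that test. This is known from one allele and its frequency is unknown, so check each hit as follows.

1. Score the edited line at 25°C and about 24.5°C. Half a degree can expose rescue, although that offset is only a starting value. Clear rescue at 25°C makes the cooler test unnecessary.
2. Put the unedited parent beside it at both settings, since cooling may help the parent too. Its survival is your baseline. If the candidate alone lowers viability, multiply the two single mutants' surviving fractions instead.
3. Measure the temperature at the plates, because small differences matter.
4. Before rejecting a hit, restore the wild-type sequence in the original isolate and compare it with the unreverted isolate at 25°C. This shows whether rescue there needs the variant.

Keep a hit that clearly beats baseline only when cooler as a partial suppressor. If it fails at both settings, keep it only if reversion removes or clearly reduces rescue.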